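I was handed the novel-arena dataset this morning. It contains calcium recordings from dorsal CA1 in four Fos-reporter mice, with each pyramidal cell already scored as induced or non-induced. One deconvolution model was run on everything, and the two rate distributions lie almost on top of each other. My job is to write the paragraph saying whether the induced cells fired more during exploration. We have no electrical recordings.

In slices, Fos-induced CA1 cells give smaller calcium transients per spike than their neighbours, despite similar kinetics and intrinsic electrophysiology. Our single model therefore probably undercounts them, so I read the overlap as suggesting more spikes or a different pattern. I'll write, "Inferred rates matched, but induced cells may fire more, given their smaller spike-evoked transients ex vivo." That rests on limited slice evidence from one reporter line. To check it here, I'd patch and image both groups, trigger known spikes, and compare integrated signal per spike.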